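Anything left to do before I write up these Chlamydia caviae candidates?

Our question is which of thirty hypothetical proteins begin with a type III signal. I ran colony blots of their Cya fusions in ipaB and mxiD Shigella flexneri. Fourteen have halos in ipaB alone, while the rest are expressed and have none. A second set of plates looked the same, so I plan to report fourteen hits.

Retest all sixteen remaining fusions in liquid culture. Plates can repeatedly miss real secretion, perhaps a third of the signals in a promising list.

For both strains, run Cya westerns on cells and roughly 25-fold concentrated medium. Check every transformant for lysis (cAMP receptor protein must stay inside) and working secretion (ipaB must release IpaD).

Add a hit only when a clear portion of the total fusion is outside, in ipaB alone, using known positives and negatives as your scale. A faint supernatant band beside an enormous pellet band is still "no signal".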